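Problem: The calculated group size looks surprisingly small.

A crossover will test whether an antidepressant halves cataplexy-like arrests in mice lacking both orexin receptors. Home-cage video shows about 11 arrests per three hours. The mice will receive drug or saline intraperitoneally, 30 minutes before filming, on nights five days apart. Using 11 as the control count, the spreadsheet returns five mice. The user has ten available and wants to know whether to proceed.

The precision of a count comparison depends on how many events are collected, so the assumed control rate must match the actual control procedure. An untreated baseline can fail badly when mice have a pontine cannula and are infused shortly before recording. Roughly 95% of arrests may then disappear, leaving little to suppress. These mice are dosed intraperitoneally, and saline by that route leaves arrests near baseline. Keep 11 as the expected count.

Verify the spreadsheet with n = 7.85 × [1/m + 1/(Rm)] / (ln R)², which gives 80% power at a two-sided 5% level. Entering a control count of m = 11 and a rate ratio of R = 0.5 gives 4.5, rounded up to five. Variation between sessions raises the requirement, so using all ten is sensible. A negative binomial simulation based on the existing videos can confirm the margin.

Proceed with randomized treatment order and compare drug with saline within each mouse. Examine durations separately, and score running and inactivity so that sedation is not mistaken for a specific benefit.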